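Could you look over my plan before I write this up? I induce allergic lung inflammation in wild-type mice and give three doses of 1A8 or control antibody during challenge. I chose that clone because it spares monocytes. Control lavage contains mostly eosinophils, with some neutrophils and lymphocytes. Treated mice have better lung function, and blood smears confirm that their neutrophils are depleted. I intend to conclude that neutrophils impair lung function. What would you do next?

Your mostly eosinophilic lavage is what stands out. Such eosinophils can display Ly6G, so 1A8 may have removed them too. Compare their absolute lung numbers between groups, selecting CD11b-positive, Siglec-F-positive, CD11c-low cells regardless of Ly6G. If numbers hold, your conclusion is supported. Otherwise, test anti-CCR3 against its own control, confirming equal or deeper eosinophil loss with neutrophils intact. No improvement there favors neutrophils, whereas improvement leaves their role open until you try 1A8 in eosinophil-deficient animals. Meanwhile, claim only an effect of anti-Ly6G treatment.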